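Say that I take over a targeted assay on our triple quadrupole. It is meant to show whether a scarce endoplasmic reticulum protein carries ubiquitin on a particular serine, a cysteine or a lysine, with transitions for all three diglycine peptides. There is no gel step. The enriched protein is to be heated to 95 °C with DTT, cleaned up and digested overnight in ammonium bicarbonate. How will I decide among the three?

A quick reading would take two flat traces as proof that the serine and cysteine are unused. Yet no detector can recover ubiquitin lost in the tube. DTT cuts thioesters, and serine esters decay with heat or overnight incubation at pH 8 and 37 °C.

I will therefore denature with SDS on the bench, substitute TCEP for DTT and remove the detergent before digestion.

I also want real conjugates passing through every step. Ubiquitin-charged UbcH5c provides the cysteine linkage, and its C85S mutant provides the serine linkage. I will add transitions that pin +114.0429 Da to each active-site residue. Abundant E2 conjugates are identifiable even from boiled gel samples, so missing standards would tell me to troubleshoot my workflow. Strong standard peaks, however, would leave open that my much rarer target had fallen below detection.

If the target alone is blank, I will try a parallel digest with Arg-C Ultra and Lys-C, at pH 5 and 37 °C for three hours, to learn whether this unproven option helps diglycine recovery. I will call the sites that fragments support and mark the others undetermined.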